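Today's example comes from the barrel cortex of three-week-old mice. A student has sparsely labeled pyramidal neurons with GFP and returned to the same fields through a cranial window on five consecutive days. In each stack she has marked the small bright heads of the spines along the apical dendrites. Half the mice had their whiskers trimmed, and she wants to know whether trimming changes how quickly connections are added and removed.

She should match the structures from one day to the next and count gains and losses in the usual way. Align each dendritic segment by its branch points, apply the same scoring criteria throughout, and classify every spine as retained, new or lost while blind to treatment. Divide the new and lost counts by the earlier day's total to get daily formation and elimination fractions. Then compare the groups with the mouse as the unit of replication.

When would that procedure mislead us? It would if she were following presynaptic puncta, such as synaptophysin clusters, in animals this young. Those can travel along the axon, split and merge within minutes, so a single surviving punctum may be entered as both a loss and a gain.

But she marked spines. A spine is attached to its dendrite by a neck, and although its head changes shape, its base gives it a lasting address. Daily matching suits her question, with the ordinary understanding that spines appearing and vanishing between sessions go unseen.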